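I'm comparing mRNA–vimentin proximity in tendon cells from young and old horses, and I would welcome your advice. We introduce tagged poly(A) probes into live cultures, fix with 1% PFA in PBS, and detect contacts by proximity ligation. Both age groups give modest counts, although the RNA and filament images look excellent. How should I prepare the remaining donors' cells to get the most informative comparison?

Most people would first move the PFA into cytoskeletal buffer, but that still undercounts vimentin contacts. With hybridization completed in live cells, fixation should serve the protein. Try 10 minutes in cold methanol followed by 2 in acetone, which should raise ligation signal without appreciably diminishing probe signal.

Horse cells need their own check, and immunofluorescence may show no difference. Split one donor's culture between fixatives, score puncta per probe volume in around 30 cells each, and repeat. Verify RNA retention and near-blank untagged and vimentin-depolymerized controls, then process every donor with the better treatment.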